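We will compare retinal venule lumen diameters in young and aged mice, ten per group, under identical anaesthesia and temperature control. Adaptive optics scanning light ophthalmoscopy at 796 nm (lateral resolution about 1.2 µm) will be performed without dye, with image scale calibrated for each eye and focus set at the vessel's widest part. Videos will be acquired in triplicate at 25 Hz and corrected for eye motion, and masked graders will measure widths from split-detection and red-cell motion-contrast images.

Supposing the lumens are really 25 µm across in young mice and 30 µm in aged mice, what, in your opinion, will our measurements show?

My first thought is about which edge the graders will actually see. Motion contrast marks where red cells travel, so it could miss the plasma layer beside the wall. To erase a 5 µm difference, that layer would have to be 2.5 µm thicker on each side in aged mice. In venules this size, I would roughly expect the whole layer to be only about a micrometre thick, and accumulating frames captures cells that stray towards the wall, narrowing the apparent gap. Split detection also shows stationary wall structure, giving a boundary that doesn't depend on flow. Age-related changes in haematocrit or velocity could stop the error cancelling exactly, but probably only by a fraction of a micrometre.

Next I wonder about the eyes themselves. Older eyes are larger, so a shared conversion from scan angle to distance would make their vessels look too small. That could remove a meaningful part of a 20% difference, but calibrating each eye deals with it. A residual error of a few percent would amount to about a micrometre or less.

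Older lenses also scatter more light, which adaptive optics cannot fully correct. Near-infrared imaging helps, though, and these vessels are more than twenty resolution elements wide. Even a doubling of blur would mainly soften their edges, and it would be very unlikely to shift the width by 5 µm in images clear enough to grade.

So I expect your measurements to show the real enlargement, with means close to 25 µm in young mice and 30 µm in aged mice. Motion-contrast widths may run roughly 1–2 µm below the split-detection widths in both groups, but either method should show aged venules wider by about 5 µm, or 20%.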